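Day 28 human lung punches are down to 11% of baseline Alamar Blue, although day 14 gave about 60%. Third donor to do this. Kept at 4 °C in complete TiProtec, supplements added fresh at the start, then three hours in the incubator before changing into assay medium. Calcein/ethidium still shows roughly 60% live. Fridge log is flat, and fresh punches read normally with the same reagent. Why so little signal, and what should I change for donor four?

My best bet is the iron chelators in complete TiProtec, deferoxamine and LK 614. They protect many cell types from cold injury but can depress lung slice metabolism beyond about two weeks, possibly by depleting iron the cells need. Alamar Blue measures reducing activity, whereas calcein needs only esterases and an intact membrane. Live/dead staining also misses detached cells, so 60% live can mean 60% of far fewer.

For donor four, omit both chelators, keeping one set in complete TiProtec to confirm the cause. Expect to lose perhaps half the activity by day 28 even without them.

Three hours may also be too short for recovery. Split each set at days 14, 21 and 28, with at least four per group. Give one group your current treatment. Wash the others into warm culture medium, change it after an hour, and assay separate groups at 24 and 48 hours. Give fresh baseline punches matching recovery times.

A rebound means longer recovery or rewarming outside TiProtec helps, though neither is a proven rescue. If the signal stays low, count live cells per tissue area against day 0. Fewer cells indicates loss, while similar numbers suggest lasting metabolic damage.

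The solution may also deteriorate over a month, so give one extra set weekly changes of cold, chelator-free TiProtec.

Schedule the important experiments within 14 days for now, when either formulation works. If none of these changes helps, make that your limit and try cryopreserving the surplus on cutting day.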